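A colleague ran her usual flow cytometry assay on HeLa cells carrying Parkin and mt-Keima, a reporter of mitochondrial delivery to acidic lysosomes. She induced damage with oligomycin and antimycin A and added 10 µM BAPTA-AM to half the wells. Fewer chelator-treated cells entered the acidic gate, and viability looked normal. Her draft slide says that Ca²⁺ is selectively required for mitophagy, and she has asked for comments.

First measure general autophagic flux at that dose. BAPTA-AM at 10 µM can stall autophagy in living cells, which would also lower the acidic Keima signal.

Load vehicle, 2.5, 5 and 10 µM, with and without the inducers. Blot LC3 from paired wells with or without bafilomycin A1 (200 nM, 2 h), normalize for loading, and calculate the bafilomycin-dependent increase in LC3-II. Repeat the cytometry at a dose where that increase stays near vehicle. Try 5 µM, but verify it in HeLa. If only flux-suppressing doses reduce delivery, withdraw “selectively.”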